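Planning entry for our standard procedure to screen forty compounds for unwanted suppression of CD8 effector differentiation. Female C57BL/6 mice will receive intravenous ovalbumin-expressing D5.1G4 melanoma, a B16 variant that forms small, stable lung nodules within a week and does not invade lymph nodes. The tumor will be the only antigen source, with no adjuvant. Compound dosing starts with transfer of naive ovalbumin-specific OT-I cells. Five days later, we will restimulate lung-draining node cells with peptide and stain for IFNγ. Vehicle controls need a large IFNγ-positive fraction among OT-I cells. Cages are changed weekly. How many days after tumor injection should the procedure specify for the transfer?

My first instinct is to wait a week for nodules, but I need effector differentiation in the node, and visible tumor does not guarantee that. Since this line does not invade nodes, priming depends on dendritic cells bringing in ovalbumin and being activated enough to drive IFNγ competence. With no adjuvant, I have to ask what supplies that activation.

The injection itself does more than seed tumors. Most intravenously delivered melanoma cells lodge in the lung and die within the first day or two, releasing a pulse of antigen along with danger signals. That is probably the strongest priming stimulus these mice will get. Once it clears, small, stable nodules may shed little antigen and cause little inflammation. OT-I cells arriving then could remain undivided, or divide without acquiring much effector function. The absence of nodal invasion removes one source of suppression, but it provides no positive stimulus, and weak vehicle responses would leave the screen nothing to suppress.

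Could an early transfer be too early? Dendritic cells reach the node within about a day, and naive cells home there within hours, so the two should coincide. Five days then allows several divisions and differentiation. Some effectors will leave for the lung, but enough should remain to score. Killing of the seeded tumor hardly matters for this endpoint. The peptide restimulation is too brief to make naive cells into strong IFNγ producers, and neither female hosts nor weekly cage changes affects the timing. Starting compounds at transfer also leaves the initial tumor seeding undisturbed.

Specify OT-I transfer one day after tumor injection, with dosing starting then and nodes harvested on day six. I am fairly confident this gives a large IFNγ-positive fraction in vehicle controls, whereas waiting for established nodules risks weak priming, though results on this timing effect differ between laboratories.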